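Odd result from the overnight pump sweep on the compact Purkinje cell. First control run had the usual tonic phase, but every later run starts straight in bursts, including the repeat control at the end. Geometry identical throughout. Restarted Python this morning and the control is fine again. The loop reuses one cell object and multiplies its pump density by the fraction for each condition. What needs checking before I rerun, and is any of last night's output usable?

Your loop is almost certainly compounding the pump reductions. Fractions of 0.9 then 0.8 leave 0.72, and multiplying by 1 for the final control restores nothing.

Save each segment's baseline density once and assign baseline times fraction, or build a fresh cell per condition. Check that sodium, potassium, calcium and pump states also reset, since leftover concentrations could cause immediate bursting too. Then run control, reduced pump, control, printing densities and starting concentrations. The two controls should match.

Last night's first control is usable. The first reduced condition is too, provided its states reset. With the same proviso, later runs can be relabeled with their cumulative fractions, but I'd rerun them to get the range you intended.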